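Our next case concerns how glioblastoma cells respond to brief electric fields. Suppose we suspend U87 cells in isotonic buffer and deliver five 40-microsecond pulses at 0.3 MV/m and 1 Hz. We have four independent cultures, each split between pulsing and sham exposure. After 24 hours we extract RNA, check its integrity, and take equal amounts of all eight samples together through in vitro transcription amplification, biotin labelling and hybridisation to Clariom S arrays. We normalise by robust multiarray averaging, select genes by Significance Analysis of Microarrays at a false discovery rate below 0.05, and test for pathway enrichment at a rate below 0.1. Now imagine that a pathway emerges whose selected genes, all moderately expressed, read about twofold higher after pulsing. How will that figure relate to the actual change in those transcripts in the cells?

We can take it as a fair estimate: those transcripts really are about twice as abundant, relative to the rest of the RNA, and the true rise may be somewhat larger.

Could the processing have created the difference? Amplification and hybridisation favour some sequences over others, but we compare each transcript with itself, on the same probes, in samples of checked integrity and equal input handled together. Those biases therefore fall on pulsed and sham samples alike and largely cancel in the ratio. Moderately expressed genes also sit clear of both background and saturation, where arrays respond most faithfully. Selecting significant genes can flatter a borderline estimate, but with four paired cultures and false discovery control, noise is very unlikely to double a whole set of related transcripts. The main systematic effect runs the other way, since arrays processed by robust multiarray averaging tend to compress fold changes.

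We report that these genes are raised roughly twofold 24 hours after pulsing.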